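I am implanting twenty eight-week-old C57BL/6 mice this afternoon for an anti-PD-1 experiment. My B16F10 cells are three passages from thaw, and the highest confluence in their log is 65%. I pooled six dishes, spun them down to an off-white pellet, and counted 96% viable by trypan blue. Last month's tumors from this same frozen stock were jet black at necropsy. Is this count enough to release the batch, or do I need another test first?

Go ahead on that count. Viability gives false reassurance when B16F10 has been grown to 80% confluence or beyond and pellets black, because those cells remain alive while forming tumors poorly. Yours peaked at 65% and spun down off-white, which is just the condition you want. Black tumors at necropsy are ordinary for this line and do not count against the stock. Keep the suspension on ice, give each mouse 2 × 10^5 viable cells intradermally within the hour, and measure on day 4 as usual.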